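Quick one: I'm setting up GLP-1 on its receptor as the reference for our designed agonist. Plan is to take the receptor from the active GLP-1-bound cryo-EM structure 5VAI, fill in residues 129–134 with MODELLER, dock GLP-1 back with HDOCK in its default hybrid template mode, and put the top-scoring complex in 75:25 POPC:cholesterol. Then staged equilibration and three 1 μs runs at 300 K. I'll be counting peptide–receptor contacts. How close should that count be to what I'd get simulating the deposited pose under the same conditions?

The comparison depends on whether preparation places GLP-1 in a different binding mode, since a microsecond may be too short to correct a wrongly seated peptide.

Re-docking is the first possible source of error. Changing the count substantially would require a shifted helical register, a rotated helix or an N-terminus left outside the transmembrane pocket. Here, however, the receptor comes from the GLP-1-bound structure, so its pocket and extracellular domain are already shaped around this peptide. Hybrid mode can also draw on deposited complexes, probably including 5VAI itself. With the bound peptide coordinates as input, the top pose should be close to the experimental one, and small side-chain clashes should relax during equilibration.

The rebuilt loop is the second. Residues 129–134 lie in the flexible linker between the extracellular domain and the first transmembrane helix. A poor model would have to obstruct the groove or displace that domain to matter greatly. Six residues built between fixed, resolved ends are unlikely to do either, and would more plausibly alter a few peripheral contacts. A simulation of the deposited pose would normally need the same repair.

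Removing Gs could also let the receptor relax from its fully active state, but that would affect both starting poses under identical conditions and should not create a systematic gap between them.

The two contact counts should therefore agree closely, probably within the spread among the three runs, or roughly 10% as an estimate, with the same persistent core contacts. Superposing the receptors before building the membrane and finding a peptide backbone RMSD below about 2 Å, with His7 seated in the pocket, would confirm the starting pose. The plan is a sound reference, although recovering this pose says little about docking accuracy for the designed agonist, because the answer was available as a template.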